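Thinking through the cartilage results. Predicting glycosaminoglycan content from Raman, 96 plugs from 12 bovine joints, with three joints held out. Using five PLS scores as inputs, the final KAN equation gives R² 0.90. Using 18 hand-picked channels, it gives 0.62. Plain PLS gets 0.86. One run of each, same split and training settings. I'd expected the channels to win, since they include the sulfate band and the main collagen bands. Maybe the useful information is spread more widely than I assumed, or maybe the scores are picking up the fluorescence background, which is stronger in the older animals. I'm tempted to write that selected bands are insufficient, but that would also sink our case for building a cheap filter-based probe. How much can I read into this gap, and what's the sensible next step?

I can't read much into it yet, and certainly not that selected bands are insufficient. I have one run each and effectively three independent test samples, so even 0.90 against 0.86 may be a tie.

There are four explanations to separate, in this order:

- The fit or equation conversion may have gone badly. Eighteen correlated inputs give the KAN many more functions to fit from about 72 plugs. Conversion in pykan can also vary between identical runs, and may be less faithful with channels than with scores. I'll score both networks before conversion, and each equation against its network's predictions. If the channel network is near 0.85, the loss is in the symbolic step. I'll redo that using all training plugs, a simpler function library and refitted constants, or avoid it by training with Chebyshev edge functions. If the network is only good on training data, I need a smaller, more regularised one.
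- The split may be unlucky. Residuals plotted by joint will show whether one offset joint accounts for the gap.
- Single channels may be too noisy or sensitive to baseline. Integrated bands, with local background subtracted and sulfate ratioed to collagen, should fix that.
- The scores may be using fluorescence as a proxy for age. I'll inspect the loadings and see whether the background alone predicts glycosaminoglycan content. If it does, and baseline correction closes the gap, the 0.90 is suspect.

The most useful next step is ridge regression or PLS on the same 18 channels, which takes minutes. A result near 0.86 would show that the information is there. Then I'll leave out each joint in turn, with five to ten seeds per KAN and the PLS scores recalculated inside each fold, comparing RMSE by joint before and after conversion. On the current split, I'll also repeat three seeds about six times each to see whether conversion alone can produce a gap this large.

The probe deserves its own test, because filters collect whole passbands, fluorescence included. I'll integrate the raw spectra over realistic windows, say 20 to 50 cm⁻¹, and add a few off-band references. If that consistently trails the full spectrum, even with bands optimised within the training folds, a compact spectrometer is the fallback.

For now, I'll write that the 18-channel equation performed worse in a single run, with the cause unresolved.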